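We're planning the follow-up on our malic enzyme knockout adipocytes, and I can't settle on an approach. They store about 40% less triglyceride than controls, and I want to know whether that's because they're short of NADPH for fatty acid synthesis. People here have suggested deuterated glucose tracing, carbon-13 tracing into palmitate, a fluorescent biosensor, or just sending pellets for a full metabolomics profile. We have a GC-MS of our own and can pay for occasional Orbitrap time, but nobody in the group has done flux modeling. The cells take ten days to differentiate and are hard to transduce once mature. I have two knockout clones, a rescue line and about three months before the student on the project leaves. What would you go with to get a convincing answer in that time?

I'd trace carbon-13 into palmitate on your GC-MS, buy one Orbitrap session for a targeted NADPH/NADP+ assay, and test whether another NADPH source restores synthesis. Tracing shows whether synthesis is down, but only that rescue tests the cause.

- Start now by putting inducible cytosolic IDH1 and a catalytically dead control into the knockout preadipocytes, which avoids transducing mature cells.
- Meanwhile, compare PPARγ, adiponectin and glycerol release across controls, both clones and your rescue line, since poor differentiation or faster lipolysis could also explain the loss.
- In month two, label with uniformly labeled glucose for 24 hours around day eight, in three independent differentiations. Prepare methyl esters, correct for natural abundance with IsoCor, and report labeled palmitate per unit DNA. This needs no flux model.
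- Extract parallel wells in cold 40:40:20 acetonitrile/methanol/water with 0.1 M formic acid, neutralize promptly with ammonium bicarbonate, and run the same day against fresh standards of both forms. Spike each form separately into spare knockout and control wells at extraction to check that recovery matches.
- In month three, repeat with IDH1 induced, which needs a second Orbitrap session for the ratio.

Lower synthesis and a lower ratio, both corrected by active IDH1 alone, would be convincing. A normal ratio is inconclusive, because whole-cell measurements can hide a cytosolic shortage.

If the IDH1 lines stall, use [3-2H]glucose to see whether the pentose phosphate pathway is compensating, which is supportive evidence. I'd skip the biosensor and full profile, since neither tests causation. A general profile can also get even the direction of an NADP pool change wrong, probably because both forms degrade and interconvert during routine extraction and storage, and not always equally between groups.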